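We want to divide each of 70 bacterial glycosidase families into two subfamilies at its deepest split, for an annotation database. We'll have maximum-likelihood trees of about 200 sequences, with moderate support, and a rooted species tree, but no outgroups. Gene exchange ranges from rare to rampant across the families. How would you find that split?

Your categories depend on locating the start of histories that have been scrambled to different degrees. Seeking the least costly series of events works when scrambling is slight, but deteriorates as real rearrangements and reconstruction errors accumulate.

For you, that means reconciliation with the species tree would serve the quiet families, but root the mobile ones near their tips. One "subfamily" might then hold a single ordinary sequence, and the other 199.

So sort them first. Root everything by minimal ancestor deviation, which relies on branch lengths, then reconcile and count transfers. With moderately supported trees, keep those roots above roughly 0.05 transfers per leaf, or ten per 200 sequences. At or below that, take the parsimonious reconciliation root, charging 1 per loss, 2 per duplication and 5 per transfer. Resist the default 3, or anything cheaper: 5 places roots better even where exchange is common.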